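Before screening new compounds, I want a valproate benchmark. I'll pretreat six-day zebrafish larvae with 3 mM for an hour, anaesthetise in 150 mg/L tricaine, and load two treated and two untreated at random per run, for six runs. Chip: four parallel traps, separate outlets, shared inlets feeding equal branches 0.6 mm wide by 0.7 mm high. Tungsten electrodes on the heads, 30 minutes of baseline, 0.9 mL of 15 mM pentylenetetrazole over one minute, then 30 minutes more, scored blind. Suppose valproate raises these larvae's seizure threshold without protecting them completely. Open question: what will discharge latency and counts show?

A raised threshold should mean that treated larvae take longer to start discharging and have fewer discharges, since more pentylenetetrazole must be absorbed to trigger them.

Uneven flow could blur this if some traps received less convulsant or kept more tricaine. However, the branches have equal dimensions and each holds only about 4 µL per centimetre, against roughly 225 µL delivered per branch. Even a branch a few centimetres long getting half its share would be flushed about ten times over, so every larva ends up in essentially the same solution. Arrival would differ by seconds, while uptake and seizure onset take minutes. Random loading over six runs also keeps a slow trap from consistently favouring either group.

The expectation holds. Valproate larvae should show a longer latency to the first discharge and fewer discharges over the 30 minutes than untreated larvae, with counts still above their own baseline. I'll compare the twelve per group with run as a block, treating any larva that never discharges as censored at 30 minutes.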